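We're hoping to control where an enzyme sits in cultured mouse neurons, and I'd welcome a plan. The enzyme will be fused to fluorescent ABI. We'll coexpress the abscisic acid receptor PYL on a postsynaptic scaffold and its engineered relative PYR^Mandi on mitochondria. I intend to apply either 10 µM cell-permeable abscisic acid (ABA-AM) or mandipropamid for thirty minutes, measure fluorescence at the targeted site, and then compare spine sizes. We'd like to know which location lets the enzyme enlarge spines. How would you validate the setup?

Most people would apply a generous dose of each drug and check that the enzyme reaches its target, but that cannot show whether it also went to the other site. In COS-7 cells, micromolar ABA-AM weakly activates PYR^Mandi. I would treat that as a risk in neurons, where your synaptic treatment might also load mitochondria and blur the comparison.

1. Begin with 200 nM ABA-AM instead of 10 µM. It can recruit ABI to PYL within ten minutes while keeping off-target binding under a tenth of complete binding. Those figures come from COS-7 cells, so your neurons need their own check.
2. Prepare one set of neurons with only the synaptic receptor and another with only the mitochondrial receptor. Include fluorescent ABI in both, and keep expression close to what you will use later, since it may affect the usable dose.
3. Divide each set among vehicle, ABA-AM and mandipropamid, at your working doses for the full thirty minutes. Mandipropamid does not detectably activate PYL in COS-7 cells, but include that direction anyway.
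4. Measure fluorescence at the anchor relative to nearby cytoplasm. The intended drug shows what a real response looks like, and the comparison of the wrong drug with vehicle reveals any leak.
5. If both wrong drugs match vehicle, confirm this with both receptors present in the actual spine experiment. Measure synapses and mitochondria after every treatment.
6. If a wrong drug recruits ABI, first try reducing its concentration. Repeat the comparison and make sure that enough enzyme still reaches the intended site, because the cost in intended binding is uncertain.

Go on to compare spine sizes if you find doses with adequate delivery and a leak too small to affect your conclusion. If you cannot, move the synaptic arm to the gibberellin system, accept that it needs a different partner from ABI, and run the same checks on the new combination.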